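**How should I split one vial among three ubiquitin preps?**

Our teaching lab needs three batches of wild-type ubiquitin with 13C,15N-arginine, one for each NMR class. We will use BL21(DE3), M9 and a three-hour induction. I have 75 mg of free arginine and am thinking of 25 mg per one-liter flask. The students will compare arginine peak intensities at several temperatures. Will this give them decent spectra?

**Best answer:** The number that stands out is 25 mg/L. With ubiquitin in BL21(DE3) in M9, labeling remains poor up to roughly 40 mg/L and then climbs steeply, with most arginine labeled at 80–120 mg/L. Your flasks would give plenty of protein but faint arginine peaks.

Try about 250 mL per batch at 100 mg/L first, accepting less protein. Add the arginine at an OD600 of about 0.6 and induce with 1 mM IPTG half an hour later. Spermidine or ornithine at an OD600 of 0.3 sometimes helps, but the gain is too uncertain to replace the higher dose.

Is this sure to work? No. You should expect high, incomplete labeling, but results differ between labs. Before committing the vial, run 5 mL cultures at 0, 40, 80 and 120 mg/L on your intended schedule. Measure the labeled share of arginine-containing peptides by mass spectrometry, against the unsupplemented culture.

If even 120 mg/L disappoints, try more label, split feeding or an arginine auxotroph. Otherwise, divide the remaining label among three small flasks at the lowest dose that labels well enough.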